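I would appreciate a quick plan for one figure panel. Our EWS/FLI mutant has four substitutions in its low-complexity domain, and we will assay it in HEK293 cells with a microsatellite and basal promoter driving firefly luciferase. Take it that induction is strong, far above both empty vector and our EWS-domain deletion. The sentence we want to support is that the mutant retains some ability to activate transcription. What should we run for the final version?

Go ahead with the reporter you have. Run replicate transfections of mutant, wild type, domain deletion and empty vector, check that protein levels are comparable, and plot firefly/Renilla relative to empty vector. A native promoter becomes necessary when a mutant looks dead on the isolated repeat, because such a mutant can still match wild type on that promoter while being partly active in sarcoma cells. Your signal is strong, so there is no negative to misread, and you are not claiming full function. Report that the mutant retains activity.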